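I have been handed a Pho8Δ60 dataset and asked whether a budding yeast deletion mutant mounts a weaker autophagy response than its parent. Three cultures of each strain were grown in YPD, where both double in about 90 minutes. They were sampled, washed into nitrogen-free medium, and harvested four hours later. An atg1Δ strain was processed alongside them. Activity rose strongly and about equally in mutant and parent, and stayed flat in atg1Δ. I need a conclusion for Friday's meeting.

Before I call two strains alike, I should ask whether the assay could have hidden a difference. That can happen when autophagy is measured in rapidly dividing cells. Growth keeps diluting the activated enzyme, so a modest constitutive flux barely clears background. For that kind of experiment I would arrest division with hydroxyurea before trusting a negative result.

These cells, however, spent the four hours without nitrogen. Starved cells barely divide, so the enzyme they activated has accumulated. The 90-minute doubling time describes only the preculture. Hydroxyurea would add stress without solving any problem, and the ordinary analysis is the right one.

I will subtract the blanks, check that the readings are in the linear range, and normalize to protein. For each culture, I will subtract starting activity from four-hour activity, then compare those increases between strains with a confidence interval. The flat atg1Δ control shows that the rise depends on autophagy. If the interval is reasonably narrow, I will report no detectable defect in the response to nitrogen starvation.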